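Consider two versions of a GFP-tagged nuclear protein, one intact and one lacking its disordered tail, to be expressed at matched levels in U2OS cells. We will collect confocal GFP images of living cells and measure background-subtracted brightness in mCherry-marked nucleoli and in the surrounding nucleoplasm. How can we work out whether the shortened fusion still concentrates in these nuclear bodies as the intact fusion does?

A hasty claim of absence can be wrong when it rests on staining, because antibody signal reflects both the amount of protein and its local detectability. Those factors cancel to a concentration ratio only if detectability is equal inside and outside a body, and one p32 antibody misses nuclear puncta while staining the surrounding fusion.

Here the signal comes directly from GFP and the claim concerns only the fusions, so no antibody factor enters. Therefore, enrichment = nucleolar GFP intensity ÷ nucleoplasmic GFP intensity. Calculate it per cell and compare the constructs as usual.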